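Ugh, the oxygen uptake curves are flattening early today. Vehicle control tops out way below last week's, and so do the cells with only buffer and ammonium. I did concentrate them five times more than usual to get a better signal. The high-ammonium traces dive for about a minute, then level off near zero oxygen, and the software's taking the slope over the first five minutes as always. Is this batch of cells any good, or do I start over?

Keep the cells. They are almost certainly fine and are simply using up the oxygen. Air-saturated buffer holds only about 240 to 260 µM at 25 to 30 °C, and your concentrated suspension empties the chamber in a minute. The software then averages that dive with four minutes of flat line, so the calculated rate hits a ceiling of about 50 µM per minute however active the cells are. That explains why the controls with and without vehicle both plateau early.

Here is what I'd do today:

1. Dilute the suspension fivefold in air-saturated buffer at assay temperature, back to your usual density. Aim to use no more than about a third of the oxygen during the fitting window, diluting further if necessary.

2. Run one high-ammonium control. A straight trace with a rate per mg protein near last week's clears the batch.

3. Repeat the series at that density, fitting the linear stretch after mixing settles and subtracting the rate without ammonium. Look at each trace before accepting the software's slope.

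4. Keep the remaining stock cool and free of ammonium, since a dense suspension with substrate quickly goes anoxic and acidifies. Repeat the control at the end to check for drift.

You may be able to salvage today's traces by refitting just the early linear part, perhaps 10 to 30 seconds after addition, while oxygen is still above roughly half saturation. Treat the fastest ones as lower limits, because the electrode's response time may blunt them. Discard any Km, Vmax or percent inhibition based on the five-minute slopes, as the ceiling lowers both constants and hides inhibition.

If the diluted control is still slow, check the electrode's air and zero calibration, the membrane and the stirring, then try a fresh aliquot in fresh buffer. Only start a new culture if that also fails. For more signal at low ammonium, record for longer at the usual density.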